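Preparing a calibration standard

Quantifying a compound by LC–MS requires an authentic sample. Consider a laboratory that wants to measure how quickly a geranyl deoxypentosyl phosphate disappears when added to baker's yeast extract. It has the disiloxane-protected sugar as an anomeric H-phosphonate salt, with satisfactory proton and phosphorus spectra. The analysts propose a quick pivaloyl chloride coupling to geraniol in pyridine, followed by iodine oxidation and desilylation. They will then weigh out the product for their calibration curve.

A hurried preparation could count by-products as standard, making every reported concentration too high, and might supply very little diester at all. In a sugar this reactive, the activated anomeric phosphorus group can be displaced by pyridine, with an N-glycosyl pyridinium salt as a major by-product. The essential change is to use 2,6-lutidine for both coupling and oxidation. Its crowded nitrogen attacks carbon much less readily.

1. Remove moisture from the salt by toluene co-evaporation and a night under vacuum.
2. For each 0.1 mmol, add 1 mL of dry lutidine and five equivalents of geraniol. Stir for ten minutes.
3. Introduce 2.5 equivalents of pivaloyl chloride dropwise at room temperature. These proportions aim to limit the pivaloylated impurities that allylic alcohols can give.
4. Track the coupling by ³¹P NMR, setting aside about 22 hours. Proceed as soon as it finishes, since delay opens the disiloxane.
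5. Cool to 0 °C and add 1.5 equivalents of iodine in 50:1 lutidine/water, using 1 mL per 0.1 mmol. Stir for one hour.
6. Add thiosulfate in triethylammonium bicarbonate buffer, and extract into chloroform.
7. Purify on silica, more than once if needed, with 0–10% methanol in chloroform containing 1% triethylamine. Wash with the buffer to form the triethylammonium salt.

Before desilylating, confirm a phosphorus resonance near −2 ppm in CDCl₃ and an anomeric proton coupled to phosphorus by 6–7.5 Hz. Pivaloyl phosphonate appears near −5 ppm and pivaloyl phosphate near −9 ppm. Remove any remainder of these by gel filtration after deprotection, before weighing the standard. Diester with an opened disiloxane can be carried forward.

Budget for roughly 25–45% with a terpenol, against about 40% with a simple primary alcohol. Experience extends to only one protected sugar, and the size of lutidine's advantage is unknown, so try a small portion first.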